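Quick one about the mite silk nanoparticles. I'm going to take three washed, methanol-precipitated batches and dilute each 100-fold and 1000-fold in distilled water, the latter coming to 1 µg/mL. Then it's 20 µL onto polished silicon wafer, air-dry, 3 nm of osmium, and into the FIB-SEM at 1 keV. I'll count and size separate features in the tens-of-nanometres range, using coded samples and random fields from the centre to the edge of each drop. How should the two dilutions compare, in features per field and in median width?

Let's start with how much we put down. At 1 µg/mL, 20 µL carries 20 ng, drying over roughly 25 mm². If we assume 30 nm spheres at 1.3 g/cm³, that gives roughly 40 particles per square micrometre, covering 3% of the surface. The 100-fold dilution gives ten times that, or about 30% if spread evenly.

Could we be counting the support instead? Its texture would need several nanometres of relief to pass for particles. Polished silicon is smooth to well under a nanometre, and thin osmium is nearly grainless, so this is very unlikely. The coat will add up to about 6 nm to each width, equally at both dilutions.

Crowding deserves more attention. At 3% coverage most particles stand alone, whereas at 30% many touch, so we lose separate features and may size some pairs as one. Drying will probably sweep much of the material to the rim, leaving the interior less crowded than that average. This could plausibly halve the count ratio or somewhat more, but it is unlikely to erase the difference. We should record each field's position and score merged patches separately.

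So we expect clearly more features per field at 100-fold, approaching ten times as many where particles remain well separated, and probably only several times as many across the whole drop. Median width should be about the same, since dilution changes particle number without changing size. A slight upward shift at 100-fold would most likely reflect touching particles, so we take our best size estimate from the 1000-fold drops.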